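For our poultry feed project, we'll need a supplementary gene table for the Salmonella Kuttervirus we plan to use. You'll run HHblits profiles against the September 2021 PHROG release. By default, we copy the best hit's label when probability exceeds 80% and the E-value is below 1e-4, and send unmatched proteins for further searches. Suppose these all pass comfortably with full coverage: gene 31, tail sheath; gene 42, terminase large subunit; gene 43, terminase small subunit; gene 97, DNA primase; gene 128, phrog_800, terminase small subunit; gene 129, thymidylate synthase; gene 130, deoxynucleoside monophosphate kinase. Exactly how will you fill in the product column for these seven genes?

All seven hits pass the thresholds with full coverage, so chance matches and isolated shared domains are unlikely. Those scores establish membership of a protein family, however, and do not test whether the family's label is correct. The labels must also make sense together in this genome.

A tail sheath fits a contractile-tailed Kuttervirus, and a primase fits its replication machinery. Genes 42 and 43 form the expected adjacent pair of large and small terminase subunits. Genes 129 and 130 make a coherent nucleotide metabolism pair. The thymidylate synthase homologue may actually make a modified pyrimidine in these phages, but its label remains reasonable as a family assignment.

Gene 128 is the difficulty. A phage normally has one small terminase subunit, and gene 43 has both the hit and the expected position. Gene 128 lies some 85 genes from that pair, beside nucleotide metabolism genes. A second copy is conceivable, but nothing apart from the phrog_800 label supports one. Small terminases are poorly conserved, and a mistaken family label would be passed to every member with excellent scores. Misannotation is therefore the likelier explanation, although it is an inference from context. The default workflow would miss it because only unmatched proteins receive further searches. The neighbours hint at a role in nucleotide metabolism or DNA modification, but cannot establish a product name.

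The column should read “tail sheath protein” for gene 31, “terminase large subunit” for gene 42, “terminase small subunit” for gene 43, “DNA primase” for gene 97, “hypothetical protein” for gene 128, “thymidylate synthase” for gene 129 and “deoxynucleoside monophosphate kinase” for gene 130. Because copying its label would probably introduce a false second terminase, gene 128 gets a note recording the phrog_800 hit and the conflict, and joins the unmatched proteins for further searches.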